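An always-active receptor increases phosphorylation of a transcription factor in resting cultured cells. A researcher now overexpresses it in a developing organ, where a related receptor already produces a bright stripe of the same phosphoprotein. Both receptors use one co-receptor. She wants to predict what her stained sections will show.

**Must the stripe brighten?** No, it may fade. The introduced receptor can tie up co-receptor that its relative needs. Resting cells had almost no signal to lose, so they displayed only the gain.

**How should she make her prediction?** She should estimate surviving native signal and direct phosphorylation separately, then add them. Scarce co-receptor combined with weak direct output predicts fading.

**How could she investigate a faded stripe?** She should supply extra co-receptor with and without the transgene. Recovery beyond the co-receptor's own effect suggests competition, though it could also reflect stronger transgene activity.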